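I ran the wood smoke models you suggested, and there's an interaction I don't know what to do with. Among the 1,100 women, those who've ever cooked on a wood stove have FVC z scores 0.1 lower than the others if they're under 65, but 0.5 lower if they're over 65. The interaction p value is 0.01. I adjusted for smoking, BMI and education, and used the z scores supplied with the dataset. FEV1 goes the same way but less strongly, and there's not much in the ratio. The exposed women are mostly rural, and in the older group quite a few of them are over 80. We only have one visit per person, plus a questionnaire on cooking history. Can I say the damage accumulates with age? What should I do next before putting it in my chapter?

Not yet. One visit can't show accumulation, and I'd first check the supplied z scores. GLI Global (2023) expects slower decline in later life than GLI 2012, so it can pull down the oldest women's scores, FVC more than FEV1. Some older equations stop at 70 or 80, and extrapolating beyond that can also distort scores. If the oldest women are disproportionately exposed, either could produce your interaction.

Find out which equations were used and recalculate with both GLI Global and GLI 2012 Other, which extend to 95 and need no ancestry assignment. Which better describes healthy ageing is uncertain, so report both if conclusions differ. Plot each z against age in unexposed never-smokers, looking for drift. Then refit with age as a spline, repeat without the over-80s, and model FVC in litres adjusted for age and height. If the interaction disappears, scoring or age imbalance was probably responsible.

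If it survives, the next candidate is that older women cooked on wood for longer, or on smokier stoves. Use years of exposure from the questionnaire, adjusted for age. A gradient there is much better evidence of accumulation.

Rural childhood poverty could also leave that generation with smaller lungs, so compare exposed and unexposed rural women if numbers allow. Check quality grades too, because short blows lower FVC more than FEV1.

Should it hold up, you could write: "Wood stove use was more strongly associated with lower FVC in older women, consistent with cumulative exposure or differences between birth cohorts." Give both estimates with confidence intervals, and call the interaction exploratory unless it was planned.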